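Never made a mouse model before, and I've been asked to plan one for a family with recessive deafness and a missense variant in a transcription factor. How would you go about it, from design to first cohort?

I'd make a CRISPR knock-in of the exact variant through a transgenic core, and allow 12 to 15 months to the first hearing data. First confirm that the variant segregates convincingly, the residue is conserved in mouse, and the gene is expressed in the mouse inner ear. Check MGI and IMPC for existing alleles and whether the null is deaf or lethal. Start animal approval now.

Choose the background carefully. C57BL/6 carries the Cdh23 ahl allele and loses high-frequency hearing from about three months. I'd use a Cdh23-corrected B6 line if the core can. Ordinary B6 is workable for severe, early deafness, while CBA/CaJ is better for late or subtle loss.

The usual design is Cas9 protein, a guide cutting within about 10 bases of the codon, and a 100 to 150 base single-stranded donor, electroporated into zygotes. Add a silent change that prevents recutting and helps genotyping, checking that it isn't predicted to alter splicing. Keep a frameshift allele from the same session, because comparison with a null tells you whether the variant is a complete loss of function. That's the usual expectation for a recessive variant, along with partial loss, but a knock-in that is worse than the null would suggest the altered protein is actively doing harm.

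Founders are often mosaic, so breed two or three to wild type and validate in their offspring. Sequence a kilobase or more around the edit, and check donor copy number and likely linked off-targets. Backcross once more, freeze sperm, then intercross heterozygotes. Aim for 10 to 12 animals per genotype, with both sexes and littermate controls, which means roughly seven or eight litters. Record genotype ratios to catch lethality.

Book the auditory testing early. Measure ABR thresholds to clicks and 8, 16 and 32 kHz tones, plus DPOAEs, blind to genotype at 4, 8 and 16 weeks. Watch for circling or head tilt, and collect cochleae for hair cell counts and sections, with a few extra litters for newborn tissue. If homozygotes hear normally, age them and try the variant over the null before giving up.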